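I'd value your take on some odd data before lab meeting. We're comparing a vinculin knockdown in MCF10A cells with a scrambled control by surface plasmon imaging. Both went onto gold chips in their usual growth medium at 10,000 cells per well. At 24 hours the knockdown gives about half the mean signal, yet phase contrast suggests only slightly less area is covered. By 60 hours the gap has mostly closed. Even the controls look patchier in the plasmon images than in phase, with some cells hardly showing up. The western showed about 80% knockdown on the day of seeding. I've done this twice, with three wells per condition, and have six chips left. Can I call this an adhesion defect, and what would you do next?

Not yet. Reduced adhesion is plausible, but your signal combines cell number, spread area and closeness to the gold. Phase contrast shows whole cells, while plasmon imaging sees only the bottom 100 to 200 nm or so, which explains some patchiness even in controls.

I'd consider these explanations, in order:

1. The knockdown cells make less close contact or spread more slowly. Compare background-subtracted signal within cell outlines drawn from phase images, including the faint cells. A lower signal per covered area would support weaker contact.
2. Attachment to uncoated gold is uneven. It depends on adsorbed protein, and standard MCF10A medium has only 5% horse serum. Faint controls fit this, and a defined coating should help.
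3. There are fewer knockdown cells. Similar coverage makes this unlikely to be the whole story, but a nuclear count will settle it.

The catch-up at 60 hours could reflect controls reaching confluence, cells depositing their own matrix, or vinculin recovering if you used siRNA.

Reanalyse your existing images first, then use the chips like this:

1. Use two to compare your current surface with fibronectin at 10 µg/mL for an hour at 37 °C. Check that the imaging angle sits on the steep part of the resonance curve. If controls remain faint, try collagen I.
2. Use three for independent knockdowns on the better surface, keeping one spare. Put both conditions on each chip, ideally with a second targeting sequence.
3. Image at 1, 2, 4, 8, 24 and 60 hours, since early attachment is least confounded by growth. Blot parallel wells at 24 and 60 hours.

Alongside, stain paxillin and actin on coated coverslips, and count cells remaining after a gentle wash 30 to 60 minutes after seeding. That tests adhesion without using chips.

For lab meeting, I'd say: "Vinculin knockdown lowered the 24-hour plasmon signal in two experiments, consistent with reduced substrate contact." Plot the experiments separately, because your n is two.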